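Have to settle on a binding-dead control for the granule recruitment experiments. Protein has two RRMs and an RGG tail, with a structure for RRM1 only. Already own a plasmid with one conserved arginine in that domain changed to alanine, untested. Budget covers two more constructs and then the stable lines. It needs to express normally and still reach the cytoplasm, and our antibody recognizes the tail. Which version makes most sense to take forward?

I'd take forward a full-length version with the RNA-binding faces of both RRMs mutated and the RGG tail intact. The single arginine mutant is a poor bet because RRM2 and the tail could still bind. Even RRM1 may keep binding if that arginine, though conserved, supplies just one peripheral backbone contact among many. This varies between proteins, so check its contacts in your structure and titrate the mutant in a gel shift before relying on it. Deleting the tail would lose your epitope and could alter localization.

In each RRM, change the two conserved, exposed aromatics at RNP1 positions 3 and 5, usually phenylalanines, to leucine. These contact the RNA, and leucine generally preserves the fold. You can locate them in RRM2 by overlaying an AlphaFold model on your RRM1 structure. Check that the side chains point outwards, and start from the wild-type plasmid. If RRM2 lacks those aromatics, it may bind through another surface or not at all, so look at homologues before choosing residues.

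Use the second construct for a stronger version, with those four residues and the RNP2 position 2 aromatic in each domain changed to alanine. It is less likely to retain binding but more likely to be destabilized, so it is your fallback if the leucine version still binds.

Before making stable lines, transiently express both alongside wild type and your existing arginine mutant. Compare soluble protein by western blot and localization by immunofluorescence, with and without your granule stimulus. Then test binding by UV crosslinking and oligo(dT) capture, or by immunoprecipitation and qPCR for a known target. Your antibody will also see any endogenous protein, so use the same small tag throughout or a knockout background. Choose the mildest mutant that binds near background while expressing and localizing normally.

The tail may still support some RNA binding and granule recruitment. If both mutants retain similar residual binding, use the better-behaved one and call it RRM-deficient. Compare recruitment in cells with matched cytoplasmic expression, ideally using inducible lines, since overexpression alone can drive granule formation.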